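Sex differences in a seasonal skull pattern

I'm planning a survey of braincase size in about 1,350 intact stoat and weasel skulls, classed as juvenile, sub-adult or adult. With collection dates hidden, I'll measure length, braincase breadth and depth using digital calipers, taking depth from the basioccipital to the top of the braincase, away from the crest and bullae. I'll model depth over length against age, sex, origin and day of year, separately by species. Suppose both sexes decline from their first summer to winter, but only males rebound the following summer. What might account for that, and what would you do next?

The likeliest account is seasonal shrinkage and regrowth, like Dehnel's phenomenon in shrews, with reproduction limiting regrowth in females. Both sexes could save winter energy by reducing costly brain tissue. Males then range widely to find mates, which may favour regrowth, while females spend energy and calcium on pregnancy and lactation.

Could the calipers merely be tracking outer bone? Your landmarks avoid the crest, the main source of extra height in males, and the remaining roof is thin and fits the brain closely. Depth is therefore a reasonable index, and measuring breadth will reveal any compensating widening.

Next, I would test the sex-by-season interaction directly in each species, checking that adult summer females are well represented and that the pattern holds for absolute depth and within regions. I would then compare breeding with non-breeding females, since the reproductive explanation predicts more regrowth in non-breeders. Finally, repeated imaging of live animals would separate individual regrowth from selective survival, with MRI showing which brain regions change.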